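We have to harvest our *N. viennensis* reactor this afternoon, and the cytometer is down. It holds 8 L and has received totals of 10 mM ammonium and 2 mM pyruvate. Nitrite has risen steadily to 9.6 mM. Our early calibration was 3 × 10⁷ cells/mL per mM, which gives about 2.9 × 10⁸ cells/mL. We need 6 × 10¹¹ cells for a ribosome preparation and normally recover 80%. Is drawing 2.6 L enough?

Drawing 2.6 L could leave you more than a third short. Your calculation assumes that cells kept pace with nitrite, but 10 mM ammonium calls for 5 mM pyruvate. Pyruvate is consumed as it neutralizes peroxide, and once it is scarce, oxidation can continue without growth. On 2 mM, expect density to level off at roughly 1.8 × 10⁸ cells/mL, around 6 mM nitrite.

Plan today's draw on that ceiling:

Volume = 6 × 10¹¹ ÷ (1.8 × 10⁸ × 0.8) ≈ 4,200 mL.

The ceiling is only loosely established, so fix a sample to count later. If you have a fluorometric DNA assay calibrated against qPCR, it can give you a check today.

Add another 3 mM pyruvate to the remaining culture, and accompany any new ammonium with half as many moles of pyruvate. Little ammonium is left, so regrowth will need a feed. Confirm recovery by counting, and watch for bacteria. Next time, maintain that proportion from inoculation onward.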